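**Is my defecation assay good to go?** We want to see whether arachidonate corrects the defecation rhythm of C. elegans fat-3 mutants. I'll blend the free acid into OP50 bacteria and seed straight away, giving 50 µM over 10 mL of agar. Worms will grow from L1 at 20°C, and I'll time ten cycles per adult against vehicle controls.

**Top answer.** Nothing in your plan shows that the treatment gets inside. Without that, exclusion and inactivity give identical readings. Transporter researchers meet this when an abundant, supposedly permeant reagent barely affects a site on the membrane's inner face until they add detergent. If your worms absorb little lipid, their rhythm will stay abnormal and you may discard a real requirement.

Switch to methyl arachidonate. Added at seeding, 50 µM ester lessens dauer arrest where the free acid doesn't, probably owing to easier membrane passage. Mix in 5 µL of 100 mM ethanol stock per plate. Defecation could behave differently, so keep the acid alongside, and measure the lipid in washed worms if neither helps.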